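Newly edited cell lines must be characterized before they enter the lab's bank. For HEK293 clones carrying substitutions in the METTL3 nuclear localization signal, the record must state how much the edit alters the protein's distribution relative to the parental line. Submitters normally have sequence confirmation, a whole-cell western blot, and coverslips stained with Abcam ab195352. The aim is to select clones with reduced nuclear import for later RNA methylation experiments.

1. **Do not select clones from the existing coverslips.** The desired clones accumulate cytoplasmic METTL3, which ab195352 mostly fails to stain. A successful edit may therefore look like weak expression or an unchanged distribution. Neither knockdown validation nor a good western excludes this problem, and no numerical adjustment is available.

2. **Prepare new coverslips with Proteintech 15073-1-AP.** It reveals METTL3 on both sides of the nuclear envelope. Titrate until parental and METTL3-depleted cells are best resolved in both compartments, so that background does not pass for an import defect.

3. **Run an independent cytoplasmic control.** An untested clone cannot validate the stain used to judge it. Breast cancer cells kept for 24 hours in 5 mM aspirin and 3 mM nicotinamide are a reasonable starting point.

4. **Blot fractions from clones, parent and controls.** Load whole-cell lysate beside nuclear and cytoplasmic extracts, and include purity markers because leaking nuclei can imitate the phenotype. Here ab195352 is suitable, as it binds denatured METTL3 from either compartment. Use this route alone if the Proteintech antibody is unavailable.

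5. **Cross-check with tagged protein if possible.** Introduce tagged wild-type and mutant METTL3 separately into depleted cells. Under your fixation, any displacement seen through the tag should also appear with the METTL3 antibody.

6. **Quantify after cytoplasmic detection is confirmed.** Calculate N as nuclear mean minus nuclear background and C as cytoplasmic mean minus cytoplasmic background. Record N, C and N/C per cell, which helps separate redistribution from reduced expression.

7. **Bank clones whose images and fractions point the same way.** The methods need not yield equal ratios. Fainter nuclei with steady total protein and no cytoplasmic increase call for another antibody check.

8. **Log the lot and cell type.** Repeat validation when either changes, because the basis for preferring this antibody comes from one laboratory alone.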